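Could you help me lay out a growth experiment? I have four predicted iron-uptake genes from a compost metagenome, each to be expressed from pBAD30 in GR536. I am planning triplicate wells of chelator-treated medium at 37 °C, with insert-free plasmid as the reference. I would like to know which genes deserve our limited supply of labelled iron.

Change the reference before you spend any label. GR536 contains a prophage, and insert-free pBAD30 makes it lyse more. Because unrelated DNA in the vector can relieve this, all four genes could pass your test without supplying any iron.

1. Build pBAD30 with an insert that has nothing to do with metals, or delete its cloning site. Either reduces lysis in your conditions, though perhaps not completely.
2. Give triplicate wells to that control, to GR536 with no plasmid and to each candidate. Add inactive versions of the candidates where you can design them.
3. Duplicate the layout in iron-replete medium, and leave antibiotic out of both halves.
4. Record OD600 roughly every six minutes. View the early curves on a linear scale, watching for pauses or drops under about 0.25.
5. Score each gene against both controls in each medium. A similar lead in both media does not count as rescue.

Spend the labelled iron on uptake measurements for just those genes that outgrow the controls specifically in the chelator-treated wells.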